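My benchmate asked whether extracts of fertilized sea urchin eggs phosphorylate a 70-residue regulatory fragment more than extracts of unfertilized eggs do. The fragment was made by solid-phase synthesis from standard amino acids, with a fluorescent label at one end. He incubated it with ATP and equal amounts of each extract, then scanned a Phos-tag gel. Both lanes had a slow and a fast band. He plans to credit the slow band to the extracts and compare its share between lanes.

His reading is sound. A shifted band is ambiguous when the substrate could have carried phosphate into the reaction. That can happen with protein expressed in E. coli, even protein with no kinase domain, because the host may phosphorylate it. This fragment was assembled chemically from standard amino acids and has never been inside a cell. It starts without phosphate, so treating the stock with phosphatase and repurifying it would only cost time and material.

He can finish the assay in the ordinary way.

1. Use the same amount of fragment from one lot in every tube, and match extract protein, ATP, temperature and incubation time.
2. Keep the usual no-extract lane to mark where the unmodified fragment runs.
3. Stop the reactions together, and run the fertilized and unfertilized samples on the same Phos-tag gel.
4. Scan below saturation, subtract local gel background, and calculate f = slow/(slow + fast) for each lane. Because the starting phosphorylated fraction is zero, f is already the net fraction phosphorylated during the incubation.
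5. Check loading and fragment integrity on an ordinary gel suited to small polypeptides. Treat a portion of a finished reaction with phosphatase to confirm that the slow band returns to the fast position.
6. Repeat with independently prepared egg extracts, and report the difference in f between conditions along with its variation.

If f is consistently higher after fertilization, he can conclude that those extracts produce more net phosphorylation of the fragment. That could reflect more kinase activity, less phosphatase activity or both, and it does not point to any particular enzyme. Within that limit, he should go ahead with the comparison as planned.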